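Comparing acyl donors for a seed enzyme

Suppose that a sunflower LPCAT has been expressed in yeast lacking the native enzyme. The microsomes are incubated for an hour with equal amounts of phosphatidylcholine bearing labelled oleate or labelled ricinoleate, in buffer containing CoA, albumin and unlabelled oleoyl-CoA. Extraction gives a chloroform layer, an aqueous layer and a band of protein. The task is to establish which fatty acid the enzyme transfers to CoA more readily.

The label in these fractions reflects two successive reactions. LPCAT makes acyl-CoA, and yeast thioesterases then hydrolyse it. Albumin shelters oleoyl-CoA, but ricinoleoyl-CoA becomes almost entirely free acid, even with unlabelled acyl-CoA present. Counting only CoA esters can therefore reverse the apparent preference.

For each acyl group, measure acyl-CoA in the aqueous layer plus protein, and free acid in the chloroform layer by thin-layer chromatography. Transfer equals their summed counts, minus empty-vector counts, divided by specific radioactivity. To distinguish phospholipase activity, scavenge CoA with excess dithionitrobenzoic acid, which should leave only traces of either product.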